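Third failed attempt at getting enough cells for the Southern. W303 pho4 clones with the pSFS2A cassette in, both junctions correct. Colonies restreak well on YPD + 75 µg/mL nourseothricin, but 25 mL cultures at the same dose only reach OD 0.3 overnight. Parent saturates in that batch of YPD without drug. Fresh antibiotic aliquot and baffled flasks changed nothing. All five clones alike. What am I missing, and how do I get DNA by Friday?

Harvest from selective plates instead. W303 carrying the integrated pSFS2A cassette grows poorly in nourseothricin broth even when it grows well on agar, so your clones are probably fine.

The Candida MAL2 promoter driving FLP is leaky in S. cerevisiae, even on glucose. Continual excision producing sensitive cells is the likely, though unproven, explanation, and simply omitting the drug could let them accumulate.

1. Today, spread two plates of YPD with 75 µg/mL nourseothricin heavily per clone from fresh selective colonies, and grow the parent without drug.
2. After one to two days at 28 to 30°C, scrape the lawns into water and extract DNA, freezing some cells in 15% glycerol. You need only 2 to 5 µg per lane.
3. At harvest, plate about 100 cells per clone on YPD, then replica plate the colonies onto nourseothricin to estimate cassette retention. The prep needn't wait for this.
4. Use flanking primers to look for the shorter excision product, since mixed populations still pass junction PCR.

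As insurance, grow 25 mL per clone in plain YPD just until you have enough cells, and treat it as potentially mixed. If growth is poor even without drug, suspect low phosphate in that YPD, which pho4 cells would feel before the parent. Add 10 mM potassium phosphate.

Work out the flipped fragment size before blotting, so you recognise any excision band with a flanking probe.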